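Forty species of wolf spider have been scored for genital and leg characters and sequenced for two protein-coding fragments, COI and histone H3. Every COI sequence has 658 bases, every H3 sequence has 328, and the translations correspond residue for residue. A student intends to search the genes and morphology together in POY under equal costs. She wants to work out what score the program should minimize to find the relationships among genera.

Begin with how sequences diverge. Substitutions change the base at a position, whereas insertions and deletions make it uncertain which positions correspond. For a tree T, let M(T) be the morphological length and S(T, A) the sequence length in steps under alignment A. Direct optimization uses the score

L(T) = M(T) + the minimum over A of S(T, A).

When many alignments are plausible, as in length-variable ribosomal RNA, each tree gets whichever suits it best. The tree favored by morphology can thereby escape part of its molecular penalty. That is the reason for fixing structurally established rRNA positions before searching.

These spider fragments have constant lengths and matching codon positions, so they have just one plausible alignment, A₀. The score reduces to

L(T) = M(T) + S(T, A₀).

This is ordinary combined parsimony, in which every conflicting site pays its full cost. The student should go ahead as planned, with morphology weighted one and no structural partitioning. She can then report Bremer support and compare the separate gene and morphology trees in the usual way.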